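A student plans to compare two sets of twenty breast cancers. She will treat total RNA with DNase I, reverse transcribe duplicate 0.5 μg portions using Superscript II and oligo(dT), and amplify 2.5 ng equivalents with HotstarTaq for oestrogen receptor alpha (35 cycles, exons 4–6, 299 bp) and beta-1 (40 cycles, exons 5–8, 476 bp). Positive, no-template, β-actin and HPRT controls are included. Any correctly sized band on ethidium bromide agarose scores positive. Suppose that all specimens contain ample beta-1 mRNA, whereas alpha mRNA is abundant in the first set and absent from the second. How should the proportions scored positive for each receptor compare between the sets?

Beta-1 should score positive in all or nearly all specimens in both sets, about 20 of 20 each. Alpha should score positive in about 20 of 20 in the first set and essentially none in the second.

An input equivalent to 2.5 ng of total RNA represents roughly a hundred to a few hundred cells. For a well-expressed transcript, that supplies enough cDNA for 35–40 cycles to give a clear ethidium bromide band. Scoring records only presence or absence, so differences in brightness will not alter the proportions, and each receptor receives the same cycling in both sets.

Could residual genomic DNA give alpha bands in the second set, whose cells still carry the gene? It would have to survive DNase I treatment and then yield a product of the correct size. The alpha primers span two introns and the beta-1 primers span three, placing each pair many kilobases apart in the genome. Such targets would not amplify under conditions intended for short products, and could not be mistaken for 299 or 476 bp bands if they did. Those sizes require spliced templates, so genomic DNA will not change the scores.

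With the positive controls working, no-template lanes clear, and β-actin and HPRT amplifying, the student should see a sharp difference between the sets for alpha and no difference for beta-1.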